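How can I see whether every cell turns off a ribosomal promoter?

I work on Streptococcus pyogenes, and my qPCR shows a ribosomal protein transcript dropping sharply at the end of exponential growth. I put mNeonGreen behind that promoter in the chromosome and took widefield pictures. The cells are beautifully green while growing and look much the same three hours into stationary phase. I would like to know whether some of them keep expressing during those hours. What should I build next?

Best answer: Pictures like yours arise because fluorescence reflects protein accumulated earlier. Once division stops, nothing dilutes it, and untagged mNeonGreen takes roughly half a day to halve. A silent cell looks much like an active one.

Add an ssrA degradation tag, and make it the LDD variant. People with E. coli experience will suggest ASV and tell you LDD does not degrade. In S. pyogenes, though, ASV leaves a single-copy reporter barely visible even with a strong promoter, and the native tag is dimmer still. LDD costs only a little brightness yet sheds about half its signal within three hours of a translation block.

Here is how I would proceed.

1. Follow codon-optimized mNeonGreen with the organism's own complete tag, swapping the final three residues for LDD, and then a stop codon.
2. Integrate it where your untagged reporter sits, and put a promoterless control there too.
3. Use RPMI-based defined medium, as broth autofluoresces. Try 100× and about 300 ms, and make sure growing cells are obviously brighter than the promoterless ones. Don't substitute a calculation for looking: 1/(growth rate + decay rate) makes ASV seem perfectly usable, and why it fails is unknown.
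4. If your strain is susceptible, split an exponential culture between 100 µg/mL spectinomycin and water. Background-subtracted readings give k = −ln(F(t)/F(0))/t, and the half-life is ln(2)/k.
5. Photograph samples in growth, at arrest and then hourly. Cells that stop completely should be down about 20% after an hour and 60% after four, assuming the same exponential decay.
6. Block translation at arrest as well. Bright cells suggest ongoing synthesis only if the untreated distribution sits above the treated one or has an extra bright tail.

The support for these numbers is limited to one strain and construct design, so do run the calibration. Also, LDD resolves hours, and differences of minutes will escape it.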